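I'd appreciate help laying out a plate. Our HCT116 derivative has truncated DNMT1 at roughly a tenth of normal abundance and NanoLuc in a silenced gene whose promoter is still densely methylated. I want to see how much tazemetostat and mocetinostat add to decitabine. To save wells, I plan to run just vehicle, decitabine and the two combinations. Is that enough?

Add single-agent wells, or you could mistake each inhibitor's own activity for cooperation with decitabine. Despite the dense methylation, either may give around tenfold induction or more, probably because your residual DNMT1 is poor at assembling repressors.

Titrate around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours, including parental reporter cells. Divide by vehicle within each line and bisulfite-sequence the promoter. Expect clear induction below decitabine's, unchanged methylation, and much smaller parental responses. These expectations rest on a single hypomorphic model, so rely on your measured ratios.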